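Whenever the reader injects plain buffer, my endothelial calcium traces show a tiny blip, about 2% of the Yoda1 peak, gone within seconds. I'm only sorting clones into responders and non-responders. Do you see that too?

That blip is a common injection artefact, and at 2% of the Yoda1 peak it won't affect your sorting. The jet briefly disturbs the optical signal or gives the cells a little shear.

Carry on, keeping a few buffer wells with matched DMSO on each plate and setting your responder cutoff well above them. Before discarding a non-responder, check that it responds to ATP or ionomycin, so you don't lose a good clone to poor dye loading.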